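A microscopist using a dye that oxygen dims would naturally assume that dark regions are rich in oxygen. In a dense bacterial droplet viewed from below, however, cells in the suffocated centre stop swimming and sink. Their sediment scatters light, and the place with the least oxygen appears aerated.

A cytometrist likewise takes green cells to be expressing a green reporter. Yet the inhibitor trans-Ned 19 shines into the same detector, pushing negative cells over a threshold set without the drug. The false response is reproducible and grows with dose. In both cases, the experiment itself introduces a second influence on the light being measured.

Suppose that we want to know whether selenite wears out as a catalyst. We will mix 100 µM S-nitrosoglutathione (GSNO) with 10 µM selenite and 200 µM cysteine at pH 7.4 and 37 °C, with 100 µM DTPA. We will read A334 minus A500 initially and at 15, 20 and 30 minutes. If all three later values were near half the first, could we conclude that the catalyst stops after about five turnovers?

This inference requires that nothing formed along the way affects the reading. A detector cannot tell a newcomer from the intended target, however steady the signal. Here selenite and thiol give rise to broadly absorbing secondary products. Like the sediment, they develop during the run, and like the inhibitor, they add signal that is credited to the target. Decomposition would be understated, and a working catalyst declared spent.

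The timing has to be learned from this particular chemistry. GSNO is essentially gone in 5–6 minutes, after which absorbance climbs to a plateau at about 13 minutes. Subtracting A500 does not cancel the rise, so all three readings could show a completed reaction as half finished.

No turnover limit follows from them. Collect full spectra every 30 seconds for 30 minutes and locate the minimum of A334 − A500. Report (A_start − A_min)/A_start as a lower bound if the trace rebounds, and judge completion by whether the 334 nm band has disappeared.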